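When is a barren fungus not really barren? Aspergillus nidulans normally fruits on taped plates, where mutants lacking the hmbB gene make only tiny, almost empty fruiting bodies. On deep, unsealed agar, some reach full size, probably thanks to an intermediate oxygen supply. A thriving control, then, shows only that the conditions suit the control.

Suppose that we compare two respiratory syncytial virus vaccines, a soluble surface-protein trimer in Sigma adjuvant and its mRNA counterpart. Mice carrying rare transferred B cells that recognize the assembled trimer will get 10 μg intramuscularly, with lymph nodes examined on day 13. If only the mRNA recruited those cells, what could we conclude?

One set of conditions is again serving two unlike subjects, and the worse-suited one may seem incapable. The mRNA resembles the normal fungus, the protein the mutant, and the injection route the plate. We could say that mRNA performs better in mouse muscle, but declaring the protein useless might waste a good vaccine.

There is a precedent. An HIV Env apex trimer in this adjuvant barely primes rare cells intramuscularly, yet works intraperitoneally. Whether our trimer behaves likewise is only a suspicion.

To check, inject the same 10 μg intraperitoneally, in 200 μL containing half adjuvant, and examine the spleen on days 8 and 13. Run intramuscular protein beside it as the route control, and measure epitope-specific serum antibody in both groups before accepting a negative.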